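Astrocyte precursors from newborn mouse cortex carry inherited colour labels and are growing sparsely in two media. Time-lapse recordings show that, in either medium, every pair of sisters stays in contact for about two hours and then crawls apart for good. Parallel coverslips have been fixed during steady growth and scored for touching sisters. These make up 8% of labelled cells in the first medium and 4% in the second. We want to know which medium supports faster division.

Each division creates two touching cells. With division rate r per cell and a short contact time t, the paired fraction is approximately f = 2rt, so r = f/(2t).

In maturing mouse cortex, t lengthens as r falls, which keeps about a fifth of labelled astrocytes paired even when division has almost stopped. Here, however, all sisters separate after about two hours in both media, so pairs do measure recent division.

The rates are therefore 0.08/4 = 0.02 and 0.04/4 = 0.01 divisions per cell per hour. Division is roughly twice as fast in the first medium.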